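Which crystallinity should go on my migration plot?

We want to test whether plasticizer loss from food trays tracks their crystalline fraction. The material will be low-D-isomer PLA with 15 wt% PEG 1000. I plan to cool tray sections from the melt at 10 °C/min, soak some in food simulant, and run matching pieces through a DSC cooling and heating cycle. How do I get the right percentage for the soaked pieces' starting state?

Identify the crystals in a piece that has been cooled but never reheated. Take a room-temperature X-ray pattern and line up its (110)/(200) and (203) reflections against neat PLA crystallized at about 140 °C (α) and 85 °C (α′).

Your formulation crystallizes as α at that rate. The DSC will tempt you toward α′, because the cooling peak sits under 100 °C and an exotherm precedes melting. Since α′ has the smaller enthalpy, following those clues would shift your crystallinities upward by roughly 30% of their value and distort the migration slope.

With α confirmed, extend the melt baseline and integrate the cooling trace from the melt to T (°C), just past the peak. Divide by 0.85 times the sample mass, then by 45.7 + 0.74T − 0.0011T² J/g.

Keep the heating scan as a separate calculation. It can add crystals, probably a little α′, that your soaked pieces did not start with. Plot migration against the α fraction from cooling.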